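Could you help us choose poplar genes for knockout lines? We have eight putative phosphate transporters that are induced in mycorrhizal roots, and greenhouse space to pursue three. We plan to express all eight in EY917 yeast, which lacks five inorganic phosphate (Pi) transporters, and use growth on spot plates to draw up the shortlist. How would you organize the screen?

Most people would spot the strains on Pi alone and discard whatever fails to grow. That could cost you a useful gene, because a candidate can fail there yet outgrow the empty vector when 1 mM glycerol-3-phosphate (G3P) is also present. Only eucalyptus EgPT8 is known to do this, and the plate contrast is judged by eye, though with both sources it also measurably raises liquid growth and cell phosphorus. Your own plates will have to show whether any poplar protein behaves similarly.

1. Pour selective plates at pH 5.8 with Pi alone, Pi plus 1 mM G3P, and 1 mM G3P alone. This comparison matters most.
2. Grow each strain in selective medium with 1 mM G3P to an OD600 of 1. Starve it in phosphate-free medium for 4 hours and adjust to 0.5.
3. Spot tenfold dilutions, putting the empty vector and a known transporter on every plate. Incubate at 28°C and compare on days three and six.
4. Check that the known transporter grows on Pi alone and the vector does not. Repeat the preparation otherwise.
5. Accept rescue on Pi alone as usual. Among the other candidates, an advantage that needs or increases with Pi marks a possible weak transporter. An equal advantage on G3P alone is a growth effect with an unresolved substrate. Record no detectable activity only if no series shows an advantage.
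6. Confirm plate results in liquid with 1 mM each of Pi and G3P. Follow growth for about 28 hours and measure total phosphorus in washed cells harvested at an OD600 of 1. Both assays should separate your controls. Neither identifies the phosphorus source, and liquid rankings can differ from plate rankings.
7. Test possible weak transporters by Pi tracer uptake.

Rescue with G3P does not guarantee uptake in roots, and EgPT8 itself cannot replace MtPT4 in Medicago. Choose your three knockouts from the Pi-only rescuers and the tracer-confirmed candidates together.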